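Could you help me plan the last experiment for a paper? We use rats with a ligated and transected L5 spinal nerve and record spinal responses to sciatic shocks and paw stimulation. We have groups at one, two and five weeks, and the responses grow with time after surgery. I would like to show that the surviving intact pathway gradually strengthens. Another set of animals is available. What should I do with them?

A quick write-up would credit the entire increase to intact fibers, although some could come from returning L5 axons. These can bypass the ligature and respond to sciatic shocks by two weeks, then reach the paw around weeks three to four. That puts your two-week sciatic data and both five-week measures in question.

I would use the new animals to repeat the time course with that route removed. First collect your usual responses. Next, expose the ligature under magnification and search its ventral face for a nearly transparent strand, which whitens with age. Free the stump, sever it together with all outgrowth at the original lesion, and deliver the same stimuli again.

Finish by verifying that sciatic shocks evoke nothing in centrally cut L5 dorsal root filaments. Make them 30–50 µm thick and sample most of the root.

If responses still increase across weeks after verified disconnection, your interpretation gains support. If the increase shrinks, be cautious about why, since the fresh cut can also remove spontaneous L5 activity that was keeping spinal neurons excitable.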